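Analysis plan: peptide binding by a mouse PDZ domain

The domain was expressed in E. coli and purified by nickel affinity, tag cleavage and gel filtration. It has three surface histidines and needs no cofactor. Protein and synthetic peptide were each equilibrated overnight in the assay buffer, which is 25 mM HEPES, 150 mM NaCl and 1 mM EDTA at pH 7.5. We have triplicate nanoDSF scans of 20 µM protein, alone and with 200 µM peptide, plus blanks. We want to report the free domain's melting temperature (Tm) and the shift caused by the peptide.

The existing scans will be analysed directly.

A domain with no metal site can still collect zinc or nickel on surface histidines during preparation. If that metal binds the folded state, it raises Tm, and a ligand stock can bring in more. Where this is possible, untreated samples should be compared with ones made from Chelex-treated protein, buffer and ligand. Here, both partners were equilibrated and melted in 1 mM EDTA. That is a fiftyfold excess over protein, and at pH 7.5 EDTA holds these metals far more tightly than an incidental surface site does. Exchangeable metal is already sequestered, so no resin treatment is needed.

1. We will check the buffer and peptide blanks for fluorescence that could distort the protein signal.
2. We will confirm that all scans used the same protein concentration and ramp rate, and that adding peptide did not change the pH.
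3. We will plot the 350/330 nm fluorescence ratio against temperature and take each Tm from the extremum of the first derivative. Curves with more than one transition will be described separately.
4. We will calculate the mean and standard deviation for each condition. The mean for protein alone will be the baseline.
5. We will calculate the shift as mean Tm(with peptide) − mean Tm(alone). Its standard error is √(s₁²/3 + s₂²/3), where s₁ and s₂ are the two standard deviations.
6. We will read a positive shift that clearly exceeds replicate scatter as support for binding, without treating its size as an affinity.
7. We will report both temperatures and the shift together with the concentrations, ramp rate and full buffer composition, including the EDTA.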